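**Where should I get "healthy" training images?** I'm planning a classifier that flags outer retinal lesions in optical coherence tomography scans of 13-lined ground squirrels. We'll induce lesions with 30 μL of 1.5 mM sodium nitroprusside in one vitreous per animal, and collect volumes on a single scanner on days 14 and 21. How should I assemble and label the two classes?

**Best answer.** It's tempting to take your negatives from the untreated side of each treated subject. But that labels by where the treatment went, and if its effects extend further, your definition of normal will include the abnormality.

With nitroprusside at your dose, a squirrel's opposite eye can degenerate even if given only vehicle. No one knows how. Label those eyes healthy, and you would train the classifier to overlook real lesions, then penalize it for finding them.

Since a contrast between eyes can conceal this damage, draw your healthy class from pre-injection scans and from separate squirrels randomized to vehicle in both eyes, imaged on the same schedule. In dosed animals, treat both eyes as unknowns. Have a masked grader compare each with its own baseline at several registered locations, marking thinning and broken outer bands. Damage is patchy and some animals don't respond, so label each region by what it shows, whichever eye was dosed.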